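Dear student,

Gene delivery particles wearing the baboon envelope BaEV can enter human cells through two receptors, but one of them hardly works. A dose worked out on ordinary cells mostly measures the good receptor, so it delivers very little to cells that have only the poor one. The figure silently depended on a part that has been taken away.

Now to your plan.

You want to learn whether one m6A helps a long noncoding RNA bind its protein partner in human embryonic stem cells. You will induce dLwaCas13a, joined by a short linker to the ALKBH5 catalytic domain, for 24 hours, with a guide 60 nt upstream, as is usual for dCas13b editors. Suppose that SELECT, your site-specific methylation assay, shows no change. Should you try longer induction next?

Your spacing also comes from a system with more parts than yours, and such numbers promise whatever the missing parts used to supply. Full-length ALKBH5 on dCas13b reportedly acts kilobases away. Your isolated domain binds RNA more weakly, which may be why its reach is so short, although this is less certain than the receptor explanation. You could easily abandon an editable site. And whereas the vector's trouble is entry, yours is probably position, so I wouldn't begin by raising the exposure.

Move the guide onto the methylated adenosine. That sounds wrong for an enzyme that prefers single-stranded RNA, but with this editor overlapping guides work, and a gap of just 3 nt can mean failure. The evidence for so sharp an edge is thin. Call the adenosine 0, take a unique 28-nt window from −14 to +13, and order its reverse complement, plus one or two other overlapping spacers. Keep the best by SELECT. Since it may obstruct your protein directly, compare binding against the same guide with the inactive H204A fusion.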